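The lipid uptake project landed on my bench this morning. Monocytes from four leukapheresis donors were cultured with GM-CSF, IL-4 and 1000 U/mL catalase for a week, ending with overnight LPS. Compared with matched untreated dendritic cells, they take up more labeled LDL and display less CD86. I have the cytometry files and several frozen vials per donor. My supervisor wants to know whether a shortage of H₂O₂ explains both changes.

Peroxide in the medium and oxidants inside cells can move in opposite directions over days of scavenging. In cultures like these, I should be prepared for roughly a third less peroxide outside and a signal about half again as bright inside. The cells may compensate by producing more, though that is a hypothesis and the evidence is sparse. The existing files can't tell me which way ours went.

First, I'll thaw cells, repeat the treatment and confirm that catalase works by testing supernatants with Amplex UltraRed and peroxidase.

Second, I'll run CellROX on cells from those wells, keeping an unstained sample for each arm. I'll subtract each background median from its stained median and divide the catalase value by the control value, donor by donor. I want a first-day sample as well as the endpoint, because LDL uptake can shift that quickly.

Third comes the experiment that answers my supervisor. Each arm gets vehicle, DPI to inhibit NADPH oxidase, or the mitochondrial antioxidant MitoQ. I'll adjust from 10 µM DPI and 20 nM MitoQ until the signal falls with viability intact. If CD86 recovers and uptake drops despite catalase, increased intracellular oxidants are implicated. If the compounds act like catalase or add to its effect, a shortage is more plausible.

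Fourth, LDL uptake might itself sustain the oxidants. I'll block it with antibodies against LRP1 or the LDL receptor, then remeasure CellROX and CD80/CD86. Both arms need a titration, since 10–15 µg/mL can lower those markers in control cells.

Fifth, I'll try glutathione peroxidase, allowing for a weaker effect, include inactivated catalase and test our stock for endotoxin.

My write-up will refer only to an intracellular oxidant signal. CellROX doesn't single out H₂O₂, and DPI also hits mitochondrial flavoproteins, so the species and source will remain open.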